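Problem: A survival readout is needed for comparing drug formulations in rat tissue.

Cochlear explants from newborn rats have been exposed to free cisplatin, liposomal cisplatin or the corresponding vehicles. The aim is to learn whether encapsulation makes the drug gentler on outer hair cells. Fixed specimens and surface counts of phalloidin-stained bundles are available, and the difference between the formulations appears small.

Remedy: Confirm that every bundle you count is attached to a cell body. Counterstain for myosin VIIa, acquire stacks through the epithelium over equal, position-matched lengths, and check the attachment in individual sections. Neither a cuticular plate nor overlap in a projection is proof. Express the mean number of attached bundles as a percentage of the equivalent vehicle mean.

Reason: Cisplatin can leave the tops of decapitated cells in place. A formulation that leaves more of these remnants will look safer than it is. In neonatal mouse cultures given 5 μM for 48 hours, expect somewhere near 7% of cells to be affected. The corresponding 2% or so for gentamicin makes surface scoring tolerable for that antibiotic.

Check: These figures are tentative even in mice, so do not assume them for rats or liposomes. Divide bodiless bundles by total bundles in each group, and return to phalloidin alone only if that fraction is negligible beside the difference of interest. Also report bodies without bundles. If many cells survive in that state, surface counts can instead underestimate survival.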